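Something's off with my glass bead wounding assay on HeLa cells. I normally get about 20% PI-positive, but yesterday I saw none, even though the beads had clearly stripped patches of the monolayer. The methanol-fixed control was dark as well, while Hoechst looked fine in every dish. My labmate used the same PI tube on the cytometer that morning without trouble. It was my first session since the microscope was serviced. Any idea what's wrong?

My bet is that the service left the microscope's red channel misconfigured. Methanol-fixed cells should all stain, the PI worked on the cytometer, and good Hoechst images only vouch for the blue channel.

Put a known red fluorescent slide on the stage, select your PI setting and look for green or yellow-green light at the sample. If there is none, check that the LED or laser is enabled and the correct cube is seated, since cubes may have moved or been reassigned in the software. A TRITC or Texas Red set suits PI, which excites near 535 nm and emits near 617 nm. If excitation is present but nothing shows through the eyepieces, check the emission filter and dichroic. If you see red by eye but not on screen, check the camera's filter wheel, exposure and display scaling.

Should the slide image normally, PI was probably omitted or overdiluted in your working solution. Restain the fixed control with a fresh dilution at 1 to 5 micrograms per mL for five minutes, and try another microscope if it stays dark.

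Repeat the wounding on fresh dishes, and get bright nuclei from the fixed control before adding any beads.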